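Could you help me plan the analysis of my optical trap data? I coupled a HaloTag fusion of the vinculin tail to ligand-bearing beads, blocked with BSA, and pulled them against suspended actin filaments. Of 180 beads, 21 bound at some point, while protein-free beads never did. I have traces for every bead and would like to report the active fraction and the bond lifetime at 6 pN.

Such traces can come from covalently anchored vinculin, which rebinds, or probably from vinculin adsorbed to BSA, which pulls off after one event. The latter inflates activity and may shorten lifetimes. Protein-free beads cannot reveal it.

Its frequency is unknown, so prepare beads without ligand, then block, incubate with the full fusion, wash and assay identically. Call a bead active only after two separate loaded events, washing better or raising that cutoff if ligand-free beads pass. Keep single-event beads among your 180 tested, report them separately, and drop their lifetimes.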